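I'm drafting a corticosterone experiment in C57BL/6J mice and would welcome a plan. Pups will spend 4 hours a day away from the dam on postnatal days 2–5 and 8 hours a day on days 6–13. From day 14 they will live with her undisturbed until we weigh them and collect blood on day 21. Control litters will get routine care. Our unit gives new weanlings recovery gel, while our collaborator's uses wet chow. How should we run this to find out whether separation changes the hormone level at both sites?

Your pups stay with their mother right up to blood collection, and that makes the two units' weaning foods irrelevant. Those foods matter when separated pups are weaned on day 14 and depend on them for the next week. Then recovery gel alone lowers weight and raises day 21 corticosterone, while moistened complete chow leaves both near control values. Your animals will be sampled before they ever go onto a weaning diet, so an ordinary comparison of separated and control litters is right.

1. At each site, assign whole litters at random to separation or routine care. Run both groups over the same period, with the same housing and maternal feed.

2. Choose the smallest corticosterone difference you would care about, and estimate the standard deviation (SD) of litter means from animals reared as yours will be. Allow about 16 × (SD/difference)² litters per group for 80% power at two-sided α = 0.05. If each site needs its own answer, use that number at each.

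3. Carry out the separations at a fixed time each day, keeping the pups warm. From day 14, give both groups the same routine care.

4. On day 21, take pups directly from the dam's cage for sampling. Work within a narrow time window, alternate between groups, and collect blood promptly after disturbing the cage, since time of day and handling both affect corticosterone. Record weight and sex.

5. Code the tubes and balance groups and sites across assay plates.

6. Calculate litter means and compare the groups with site as a blocking factor. Report the difference and its confidence interval, both overall and for each site.

There is no call for a gel-versus-chow arm or an early-weaned control group. Leave each unit's weanling feeding routine as it is, and go ahead with your two groups.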